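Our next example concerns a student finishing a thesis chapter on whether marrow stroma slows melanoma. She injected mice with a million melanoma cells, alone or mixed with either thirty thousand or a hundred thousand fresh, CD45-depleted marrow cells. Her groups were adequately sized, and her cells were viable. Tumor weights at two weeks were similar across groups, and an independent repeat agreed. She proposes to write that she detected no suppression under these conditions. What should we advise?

She should report the negative result as planned. Have her show the individual weights, give each group's difference from the controls with a confidence interval, and state the model and the cell numbers.

When would we hesitate over such a conclusion? We would hesitate if the only mixtures tested held at least as many stromal cells as tumor cells. Fresh marrow stroma can suppress clearly at one cell per ten tumor cells, yet do little at parity and nothing detectable at double the tumor number. That is why we start near one per ten, and why a negative at a high ratio sends us down in dose.

Now do her arithmetic. A hundred thousand over a million is already one per ten, and her other dose is lower still. Excess stroma is therefore no reason to doubt her reading. Findings in this field are mixed, so you have to check the low range in your own system, and she has done so twice. Her sentence can stand, limited to the doses she used.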